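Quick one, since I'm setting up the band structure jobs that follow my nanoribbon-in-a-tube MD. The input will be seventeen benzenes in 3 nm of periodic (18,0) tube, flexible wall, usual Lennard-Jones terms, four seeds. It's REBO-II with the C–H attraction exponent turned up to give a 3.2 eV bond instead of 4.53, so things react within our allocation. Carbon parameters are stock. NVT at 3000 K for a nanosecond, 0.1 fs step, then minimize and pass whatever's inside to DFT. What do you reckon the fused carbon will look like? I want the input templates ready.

Seventeen benzenes give me 102 carbons and 102 hydrogens. An (18,0) tube is about 1.41 nm across, leaving room for a carbon framework roughly 0.7 nm wide. Spread along 3 nm, that is about enough carbon for a narrow ribbon, so the loading makes sense. The time step is comfortably short, and I expect the wall to largely survive.

A ribbon stays flat and open, though, because hydrogen terminates its edges, and the modified potential changes that equilibrium as well as the rate. Each C–H bond is 1.33 eV weaker while H–H and C–C are unchanged. Turning two C–H bonds into H2 and a new C–C bond therefore becomes about 2.7 eV more favourable, starting from something near neutral. That drives the benzenes to fuse, but it equally drives the resulting ribbon to lose its edge hydrogens and join edge to edge.

Could trapped hydrogen restore the edges? The periodic cell keeps it at high pressure, so some C–H should remain, but at 3000 K with those weakened bonds I doubt it preserves continuous termination. Bare edges will tend to close up, and the available diameter suits something near a (9,0) inner tube. That needs about 85 carbons per nanometre, so 102 atoms make only about 1.2 nm, far short of spanning the cell.

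My expectation is a short, defective, hydrogen-poor capsule or partly closed tube fragment, with H2 and perhaps some carbon chains. I am fairly confident against a clean ribbon, and less sure that closure finishes within a nanosecond. All four seeds share the same bias, so their agreement would not validate the chemistry.

I would prepare templates for a finite cluster, with spin-polarized relaxation and density of states. For ribbon band structures, I would build the hydrogen-terminated ribbon directly.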